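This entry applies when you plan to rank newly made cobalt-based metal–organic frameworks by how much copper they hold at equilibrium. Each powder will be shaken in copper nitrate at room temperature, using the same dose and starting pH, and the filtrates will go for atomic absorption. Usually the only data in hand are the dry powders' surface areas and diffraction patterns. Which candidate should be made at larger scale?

1. Prepare three flasks per powder and one without sorbent. These show the scatter and any copper lost without the solid.
2. Record pH and promptly filtered copper at about 10, 20, 30, 75 and 120 minutes and at 24 hours. One quick reading could pick the wrong winner, because a framework that is unstable in the solution can take up copper and then shed some. This is known for ZIF-8 in copper chloride, though findings vary among laboratories. For these powders it is a risk to check.
3. Graph each time course, since agreement among replicates at one time says nothing about later loss.
4. If copper climbs by more than the scatter, pass a late sample through a finer filter. Particles can mimic dissolved copper, whereas an increase that survives indicates release.
5. Keep sampling until each curve is flat, because powders may level off at different times.
6. Compute q = (C₀ − C)V/m from the starting and plateau concentrations, solution volume and initial powder mass. List any peaks as transient, and rank the candidates by their plateau values.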